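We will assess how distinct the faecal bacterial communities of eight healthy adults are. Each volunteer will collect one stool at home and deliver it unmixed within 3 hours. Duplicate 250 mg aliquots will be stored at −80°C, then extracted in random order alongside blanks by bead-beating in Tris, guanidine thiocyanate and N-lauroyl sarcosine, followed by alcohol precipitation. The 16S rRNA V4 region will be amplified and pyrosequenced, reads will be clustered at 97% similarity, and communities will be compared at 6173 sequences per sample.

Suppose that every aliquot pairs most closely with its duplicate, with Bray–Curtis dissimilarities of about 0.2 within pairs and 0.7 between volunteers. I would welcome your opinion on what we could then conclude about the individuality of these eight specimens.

The duplicates provide the right yardstick for this question. Their dissimilarity of about 0.2 includes variation from subsampling, extraction, amplification and sequencing, and the 0.7 between volunteers is far larger. Random extraction order makes a processing batch an implausible explanation for the pairing, and 6173 reads per sample is ample for the abundant taxa that dominate Bray–Curtis values.

Because the stools are unmixed, it is reasonable to ask whether a 250 mg aliquot merely captures a local patch. Composition does vary within a stool, and neighbouring aliquots could understate that variation. To overturn the result, though, different parts of one stool would have to differ about as much as stools from different people. Patchiness mostly shifts the proportions of the same resident organisms by modest amounts, and whatever patchiness separates the duplicates is already included in the 0.2. It is very unlikely to explain a gap of 0.5, with all sixteen aliquots finding their partners.

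You could therefore conclude that each of these eight specimens has a distinct, reproducibly measured bacterial community at the resolution of 97% V4 clusters. Differences between specimens greatly exceed the combined subsampling and technical variation, enough for any of these aliquots to be matched to its source stool by its profile alone.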